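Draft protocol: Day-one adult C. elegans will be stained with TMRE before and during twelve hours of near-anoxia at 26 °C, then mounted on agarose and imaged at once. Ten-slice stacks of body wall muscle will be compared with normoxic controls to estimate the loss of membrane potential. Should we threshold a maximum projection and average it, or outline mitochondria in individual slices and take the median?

Comments: The first option selects the brightest pixels twice over. Such selection is safe only if bright objects are the same kind of thing in both groups. When a treatment adds a new kind, the measurement drifts toward the newcomer.

In these worms the newcomers are mitochondrial protein aggregates, which form during hypoxia and stain with TMRE for unknown reasons. A thresholded projection would favor them and discard dim mitochondria, so depolarization could vanish or appear reversed.

Use the slices, but also exclude the stained aggregates from the potential estimate and count them on their own:

1. Avoid saturation, and subtract background measured in matched unstained animals.
2. Outline mitochondria permissively, ideally using a marker independent of potential.
3. Detect compact bright spots, with settings tuned on blinded annotations and shared by both groups.
4. Enlarge the spots by about one resolution width and remove them.
5. Normalize each worm's remaining median to same-day controls, and report puncta per field and excluded area separately.
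6. Validate the detector in an aggregate reporter strain, because polarized fragments can look similar.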